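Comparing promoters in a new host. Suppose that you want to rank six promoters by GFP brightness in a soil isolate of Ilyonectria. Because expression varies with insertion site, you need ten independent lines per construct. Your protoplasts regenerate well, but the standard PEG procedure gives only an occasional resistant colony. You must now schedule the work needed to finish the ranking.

Settle the buffer sugar before scheduling repeats, because it can determine whether you obtain lines at all. Customary sorbitol, or the sugar best for regeneration, may barely support transformation. For Ilyonectria, begin with 200 g/L mannitol in both the Tris-calcium buffer and the 40% PEG4000 solution, warming to dissolve this nearly saturating amount. Yields may rise dozens of times. As this advice rests on few isolates, test mannitol, sorbitol and sucrose at 20%, 40% and 60% PEG, in triplicate with everything else fixed. Build your lines with whichever combination gives most transformants.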